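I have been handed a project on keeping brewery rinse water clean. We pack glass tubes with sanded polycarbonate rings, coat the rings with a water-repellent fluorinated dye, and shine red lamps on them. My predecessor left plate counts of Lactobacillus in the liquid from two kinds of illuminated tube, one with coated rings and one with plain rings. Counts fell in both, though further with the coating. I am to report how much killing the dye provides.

The plain rings expose sanded plastic, while the coated ones expose fluorinated dye, so the cells meet different surfaces. I might expect the water-repellent one to catch more, but such a coating can nearly abolish the loss to rough plastic. Subtracting the plain result would then remove a background the coated tubes never had and understate the killing.

I need both ring types lit and dark, in matched triplicates. For each I will calculate L = log10(initial count / final count). My estimate, assuming independent losses, is [L(coated, lit) − L(coated, dark)] − [L(plain, lit) − L(plain, dark)]. The second bracket covers damage from light or heat.

If the coated rings lose almost nothing in darkness and the plain runs agree, essentially the whole reduction belongs to photosensitization. I will report the plain loss separately.

Evidence for reduced sticking is thin and may not extend to Lactobacillus, so the coated dark tubes come first. If they lose many cells, I will recover and plate the attached ones and compare total survivors.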